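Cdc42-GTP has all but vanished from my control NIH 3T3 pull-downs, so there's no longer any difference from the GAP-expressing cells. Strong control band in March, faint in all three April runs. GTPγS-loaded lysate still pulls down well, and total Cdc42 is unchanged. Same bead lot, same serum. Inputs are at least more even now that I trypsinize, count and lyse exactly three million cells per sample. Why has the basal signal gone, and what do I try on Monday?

The trypsinizing is the likeliest cause, assuming it began after the March run. Basal Cdc42 activity depends on adhesion and serum signals, and the GTP is hydrolyzed while you detach, spin and count. Your GTPγS control shows that the beads work, but it can't tell you whether endogenous Cdc42-GTP survived the harvest.

On Monday, take matched control dishes and harvest one by trypsin and one directly on the plate. For the latter, rinse with ice-cold TBS, scrape into cold lysis buffer containing 5 to 10 mM MgCl2 and protease inhibitors, and clear for two minutes at 4°C. Get it onto beads within about ten minutes of lysis and bind for 30 to 45 minutes. Include a directly lysed GAP dish, so you also get your comparison if the band returns. To keep inputs even, count a spare dish or equalize with a quick protein assay.

If both controls are faint, check whether the cultures have become denser since March, because contact-inhibited 3T3s quieten down. Use 60 to 70% confluence and feed the day before. After that, make fresh lysis buffer and thaw an earlier passage.

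If basal signal stays marginal, compare control and GAP cells after a stimulus, such as 100 ng/mL bradykinin for a few minutes after starvation, or 20 to 30 minutes of spreading on fibronectin.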